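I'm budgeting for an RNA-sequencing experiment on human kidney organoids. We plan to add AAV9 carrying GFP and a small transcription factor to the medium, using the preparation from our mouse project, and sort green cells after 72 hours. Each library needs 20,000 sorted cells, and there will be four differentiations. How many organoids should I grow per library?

Your calculation has the labelled fraction in its denominator, and the delivery vehicle that sets this fraction was picked for a different job. Performance in a living animal is a poor guide to performance in a dish. If delivery falls short, the material required multiplies, and a generous safety margin won't cover it.

AAV9 labels only a few percent of cultured human renal epithelial cells and can leave organoids with no visible fluorescence. You could spend all four differentiations without filling your libraries, and then blame the sorter or the transcription factor.

Settle the capsid before the numbers, beginning with AAV6. It labels the great majority of renal monolayer cells and lights up organoids almost throughout, possibly through different receptor use, although that is untested. Compare it with AAV2 and your AAV9, using one reporter cassette at 100,000 vector genomes per cell. At 72 hours, dissociate the organoids and gate live single cells against an untransduced sample. You need this measurement because the organoid evidence comes from images, which supply no percentage for a budget.

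Repeat with your real construct in the winning capsid. Then divide 20,000 by the number of green cells actually recovered per organoid, and round up to allow for batch variation.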